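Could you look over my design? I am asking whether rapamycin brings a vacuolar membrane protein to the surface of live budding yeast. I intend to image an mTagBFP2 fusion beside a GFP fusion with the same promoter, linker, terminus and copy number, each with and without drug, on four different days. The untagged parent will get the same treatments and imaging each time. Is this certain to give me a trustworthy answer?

Your design guards against the intermittent surface ring that many mTagBFP2 organelle fusions can show in yeast, although GFP can alter localization in other ways. Confirm that your GFP fusion marks the vacuolar membrane, then score the fraction of ringed cells separately each day. One ring-free day cannot clear the blue construct, so judge the parent in a session where rings appear. If it has them too, treat them as background. If only the blue fusion does, report a probable tag artifact. Claim movement if rapamycin reproducibly brings the GFP fusion to the surface too.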